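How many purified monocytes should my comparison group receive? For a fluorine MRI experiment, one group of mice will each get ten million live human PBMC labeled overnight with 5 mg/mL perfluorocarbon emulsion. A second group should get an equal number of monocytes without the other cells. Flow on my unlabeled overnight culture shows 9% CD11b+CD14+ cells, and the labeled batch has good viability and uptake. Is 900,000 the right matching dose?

A flow percentage reflects the cells that came out of a particular flask and still displayed the gating markers. Your 9% describes the unlabeled flask. Overnight perfluorocarbon exposure can reduce that figure to around a tenth, possibly through adherence or CD14 internalization, while viability and uptake remain good.

Provisionally multiply by 0.05–0.12. Your PBMC dose might contain only 45,000–110,000 detectable monocytes, making 900,000 a serious mismatch. That range is weakly supported, so measure before dosing.

Prepare paired labeled and unlabeled cultures from several donors, including your normal delay before injection. To count 900 labeled monocytes, allow 900 / (0.09 × 0.05) = 200,000 live events. Compare absolute yields, stain a cold EDTA rinse of the emptied flasks, and identify monocytes independently with CD64 and HLA-DR.

That last check decides your dose. If monocytes are present but CD14-dim, they still count. If they are physically missing, match the lower number, remembering that the remainder may be unrepresentative. Multiply ten million by the verified fraction in each labeled batch. Labeling purified monocytes would need a separate pilot.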